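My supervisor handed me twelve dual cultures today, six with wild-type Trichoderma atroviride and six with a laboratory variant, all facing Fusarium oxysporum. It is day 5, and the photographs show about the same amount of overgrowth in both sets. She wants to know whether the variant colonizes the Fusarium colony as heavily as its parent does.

Matching coverage could conceal thicker growth or invasion along the agar underneath, so I need to count Trichoderma DNA. I will harvest everything inside each Fusarium outline, bottom layer included, then weigh, freeze and homogenize it and extract a weighed portion. Absolute qPCR against known standards, using Trichoderma-specific primers for a single-copy target, gives copies per reaction. Multiplying by dilution factor × (elution volume/template volume) × (harvest mass/extracted mass) gives copies per colony. I will compare the strains' log10 totals, with each plate as one replicate.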